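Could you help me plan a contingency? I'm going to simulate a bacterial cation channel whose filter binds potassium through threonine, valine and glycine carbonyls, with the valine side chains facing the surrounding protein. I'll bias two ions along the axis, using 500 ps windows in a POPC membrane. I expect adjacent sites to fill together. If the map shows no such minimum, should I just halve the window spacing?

Closer spacing improves coverage of ion position, but your ligands are backbone groups with rotatable attachments behind them. If an attachment shifts a ligand and seldom turns over, extra short windows merely collect more unequilibrated samples.

I would look at the valines and threonines. I can't say that they misbehave in your channel, but a side chain needn't touch an ion to reshape its map. F357 does so in simulations of the chloride exchanger CLC-ec1, where letting it wander can abolish a stable doubly occupied state. You might similarly reject an arrangement that your filter can hold.

Before refining the grid, plot each filter residue's side-chain torsions for every window and subunit. Many flips per window would clear a torsion, whereas isolated jumps or changes with occupancy would flag it. For a flagged torsion, redo the ion map once per rotamer, restraining it just enough to block jumps. Then fix the filter at each occupancy and map the torsion itself, trying 10° steps at 20 kcal/mol/rad². Begin from each rotamer, and keep sampling if the profiles differ.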